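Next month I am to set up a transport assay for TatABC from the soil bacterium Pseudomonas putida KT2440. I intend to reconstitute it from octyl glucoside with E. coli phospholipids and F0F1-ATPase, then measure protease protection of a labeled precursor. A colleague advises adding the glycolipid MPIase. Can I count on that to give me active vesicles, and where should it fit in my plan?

No, I cannot count on it for this organism. With E. coli TatABC reconstituted from octyl glucoside, MPIase takes essentially inactive proteoliposomes up to roughly the low activity of inverted membrane vesicles. The requirement is not established for P. putida, so I will try it if well-energized vesicles fail.

I will dissolve 13 mg of phospholipids in 5% octyl glucoside and stir with 200 mg of Bio-Beads. Next come 1 µM Bacillus PS3 F0F1 and 100 µg each of TatA, TatB and TatC. After at least three hours of mixing at 4°C, I will remove the beads and pellet the vesicles. I will then check that ATP generates a proton motive force, using ACMA for the pH gradient and oxonol for voltage.

For transport, I will incubate with labeled precursor, 1 mM ATP, 1 mM MgSO4 and a regenerating system, starting from the E. coli conditions of 45 minutes at 37°C. Digestion takes 0.5 mg/mL proteinase K for 20 minutes at 25°C. I need twin-lysine, protonophore and no-TatABC controls, plus a digestion with detergent. I will count all protected substrate, since looking only for mature protein would miss anything transported with its signal peptide attached.

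To try MPIase, I would mix the proteoliposomes 4:1 with liposomes carrying purified MPIase and diacylglycerol, giving 5% of each relative to final phospholipid. I would freeze, thaw and sonicate three times, then extrude through 0.4 µm pores. A parallel fusion with diacylglycerol alone would show whether any gain belongs to MPIase.

If the dyes show poor energization, I will fix that first. If the vesicles are energized and transport, I will use them as they are. If they are energized but inactive, I will do the fusion, and keep MPIase in the recipe if it gives Tat-dependent protection above the diacylglycerol control.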